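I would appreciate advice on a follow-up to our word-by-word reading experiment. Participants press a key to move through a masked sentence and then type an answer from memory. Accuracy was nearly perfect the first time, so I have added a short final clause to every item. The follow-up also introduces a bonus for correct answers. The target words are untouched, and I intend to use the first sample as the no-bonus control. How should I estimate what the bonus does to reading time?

Collect a new no-bonus control with the extended sentences, and randomize people to bonus or no bonus. Your first sample cannot serve, because lengthening sentences can by itself reduce times on unchanged words by around 25%. This reaches words well ahead of the new clause, and it happens even with recall tested on every trial. You could end up concluding that the bonus makes people hurry.

Give both arms the same trial count, fillers and probe mix. Fit log(RT) ~ bonus * trial + (1 | participant) + (1 | item), with trial standardized, bonus coded −0.5 and +0.5, and whichever random slopes the data support. The bonus coefficient b gives a percentage change of 100 × (exp(b) − 1).

If you also want a link to your earlier results, randomize a third arm to short sentences without a bonus. Compare the two no-bonus arms on shared words, with and without the formerly final word. That check is worthwhile because the 25% figure rests on nonrandomized evidence and may differ for your materials.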